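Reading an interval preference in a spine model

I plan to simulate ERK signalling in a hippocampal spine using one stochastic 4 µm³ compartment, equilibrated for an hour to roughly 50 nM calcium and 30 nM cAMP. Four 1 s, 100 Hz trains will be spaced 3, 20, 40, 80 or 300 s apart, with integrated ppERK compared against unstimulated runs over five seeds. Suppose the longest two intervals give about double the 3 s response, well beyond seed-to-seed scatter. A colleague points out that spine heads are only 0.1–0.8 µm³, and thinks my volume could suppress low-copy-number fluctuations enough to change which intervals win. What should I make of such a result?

Your colleague is right that the volume reduces noise. At 4 µm³, 50 nM calcium is about 120 free ions and 30 nM cAMP about 70 molecules. A real spine head would hold 5 to 40 times fewer, with relative fluctuations roughly two to six times larger.

To change which intervals win, however, those fluctuations would have to shift the mean response differently across protocols, by enough to erase a twofold gap. The very low counts are resting values. During the trains that drive ERK, calcium typically reaches micromolar levels, which means tens to hundreds of ions or more even in a small spine, and cAMP rises too. Free calcium fluctuates over milliseconds, whereas the kinase cascade responds over seconds to minutes, and integrating ppERK averages the signal further.

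Interval preference mainly comes from saturation and recovery. Trains 3 s apart arrive while the upstream pathways are still activated by the previous one, so each adds relatively little. At 80 or 300 s, those pathways have had time to recover and each train can contribute more fully. At fixed concentrations and rate constants, these timescales are essentially independent of volume. Noise could reorder the means if the response hinged on a few molecules flipping a bistable switch, but nothing you describe points to that. The expected effect of a smaller compartment is more scatter between runs around a similar ranking.

I would take the result at face value. Your model predicts that spacing trains 80 to 300 s apart gives about twice the integrated ERK activation of spacing them 3 s apart. Report the volume and present this as a preference in the mean response, which an individual spine would show less reliably on any single trial.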